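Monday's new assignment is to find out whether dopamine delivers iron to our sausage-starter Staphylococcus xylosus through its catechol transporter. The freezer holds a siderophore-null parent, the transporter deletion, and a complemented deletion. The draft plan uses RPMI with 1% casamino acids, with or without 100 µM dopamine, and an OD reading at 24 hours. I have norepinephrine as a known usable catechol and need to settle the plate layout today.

I should leave out the casamino acids and validate the baseline before testing dopamine. The hydrolysate can contain catechol-like iron carriers, which could let the parent thrive in my "no ligand" wells while the deletion fails. Dopamine would then have little room to help, and I might wrongly call the deletion generally unfit. Chelex would not settle this, since removing metals need not remove ligands.

First, I will see whether plain RPMI gives adequate yield with iron. If it does not, I will add filter-sterilized purified amino acids, covering any auxotrophies, at the lowest level that gives good iron-replete growth. That mixture needs checking too.

Second, I will grow washed parent and deletion cells without dopamine in plain RPMI and in each supplemented version, all with and without 20 µM FeCl₃. I will include our casamino acids, because the active compound and its prevalence among suppliers are unestablished. If a supplement favors the parent and iron closes the gap, I will suspect a carrier and confirm with the complemented strain. If iron leaves the gap open, I need to look for another defect.

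Third, if I cannot do without casamino acids, I will reserve one lot and titrate heat-inactivated horse serum until the parent stops growing unaided but still responds to norepinephrine. Reasonable starting ranges are 0.05–0.2% serum and 50–200 µM norepinephrine. A new lot will mean a new titration.

Fourth, I will require that parent and deletion both grow poorly without ligand, both grow with excess iron, and only the parent responds to norepinephrine. I will keep the medium near neutral, since acidity can let ferrous iron uptake bypass the transporter.

Finally, I will run all three strains with and without dopamine, alongside matching cell-free blanks. For each, the gain is corrected OD with dopamine minus corrected OD without it. My answer is yes if the parent's gain shrinks in the deletion and returns with complementation.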